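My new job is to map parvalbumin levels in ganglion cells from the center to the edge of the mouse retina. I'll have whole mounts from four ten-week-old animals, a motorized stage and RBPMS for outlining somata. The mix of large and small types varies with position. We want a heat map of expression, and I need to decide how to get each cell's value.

Position and cell identity change together here. Whenever that happens, a stain that detects its target better in some kinds of cell can turn their distribution into an apparent gradient of amount.

Could mine? Large ganglion cells can be dim with one parvalbumin antibody and bright with another, both specific by genetic reporter, and no one knows why. A region rich in large cells might be a cold spot or a hot spot according to what I order.

So specificity isn't enough, and I need an independent antibody before brightness becomes expression. I'll co-stain with rabbit and chicken antibodies, against different epitopes if possible, and run each alone to check competition. I'll plot their disagreement against soma size and build two maps from the same masks. I'll accept only gradients that run the same way in both and clearly exceed the mismatch between them.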